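A system keeps changing while we wait to measure it. In yeast, silenced DNA strongly blocks transcription by an introduced polymerase two hours after induction. Under continuous induction it leaks, possibly because the enzyme exploits brief openings, and protection looks weak.

Anaplasma bacteria are counted by the compartments they form in cultured cells. These begin emptying before a next-day count, which therefore comes out low. In each case, a delayed reading is mistaken for the original state.

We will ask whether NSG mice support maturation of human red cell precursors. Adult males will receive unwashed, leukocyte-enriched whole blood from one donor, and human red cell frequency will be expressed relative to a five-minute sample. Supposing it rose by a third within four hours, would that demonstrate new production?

This design also lets a delayed reading stand for the start, although early departures leave no trace in it. Cells outside the circulation, like emptied compartments, go uncounted, and their reappearance would resemble production. A drug can hold Anaplasma in place, but here we need a reference taken beforehand.

By five minutes, human cells are partly sequestered, putting this product's baseline in a trough. Red cells tend to rise beyond 100% over two to four hours, probably through release, so the rise would not demonstrate production.

1. Mix in about 20 µl of washed fluorescent mouse red cells, and record the human-to-tracer ratio.
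2. Bleed pilot animals repeatedly from one minute, confirming that the tracer stays stable.
3. Divide each ratio by the pre-injection value. Returning cells alone should not lift this above one.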